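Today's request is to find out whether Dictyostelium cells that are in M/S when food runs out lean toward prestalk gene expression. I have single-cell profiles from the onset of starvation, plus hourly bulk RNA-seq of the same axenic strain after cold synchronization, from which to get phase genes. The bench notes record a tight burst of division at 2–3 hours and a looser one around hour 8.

The fate answer depends on my phase labels. If I build them around that tight burst, I could call growing G2 cells M/S and report the association backward. Transcripts lead division, growth genes already crest at hour 3, and the first cycle poorly matches unperturbed M/S expression. So I will drop hours 0–2 and take genes that peak at hours 5–7 and significantly exceed hour 3. Those windows have thin support, so before examining fate I will check that my single-cell cytokinesis markers peak late and my translation markers near hour 3.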